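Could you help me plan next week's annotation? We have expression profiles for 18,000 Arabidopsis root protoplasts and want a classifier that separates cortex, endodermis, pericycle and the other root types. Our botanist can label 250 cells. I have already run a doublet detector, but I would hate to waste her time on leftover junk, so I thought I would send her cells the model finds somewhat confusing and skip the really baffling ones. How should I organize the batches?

Sending only the somewhat confusing cells would probably leave you with a poorer classifier than drawing her 250 by lot. With doublets already filtered, a band near the 75th percentile of uncertainty tends to lose to random selection, while the very top tends to win. So send the baffling ones. Score every unlabeled protoplast by the entropy of its predicted type probabilities, −Σ p log₂ p, give her the top ten, then retrain and rescore until the budget is spent. Let her throw out junk case by case.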